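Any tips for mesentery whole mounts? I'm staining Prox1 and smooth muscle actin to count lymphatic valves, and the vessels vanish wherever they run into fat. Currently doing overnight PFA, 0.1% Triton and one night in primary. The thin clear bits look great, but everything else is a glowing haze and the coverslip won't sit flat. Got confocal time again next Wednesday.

The haze is most likely fat scattering light, compounded by poor antibody penetration. Your clear regions show that the antibodies work, so I'd permeabilise harder, stain longer and clear the tissue. Start by Thursday to be ready for Wednesday.

1. Pin the mesentery flat on silicone and fix in 4% PFA for 2 to 4 hours at 4°C, since overnight fixation can add background and weaken Prox1 staining. Your existing samples are still worth trying.
2. Remove the bowel and nodes, and cut into small fans. Trim only bulky fat, because collectors tear easily.
3. Dehydrate through 50%, 80% and 100% methanol, 30 minutes each, then rehydrate. Keep some pieces out of methanol in case your antibodies dislike it.
4. Block overnight in 5% donkey serum with 0.5% Triton.
5. Give primaries three days in that buffer, rocking at 4°C, then wash five times for an hour each.
6. Incubate in secondaries overnight and repeat the washes. Put Prox1 in far red and actin in Cy3, as autofluorescence is worst in green. If your actin antibody is a mouse monoclonal, use a direct conjugate to avoid detecting endogenous IgG.
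7. On Tuesday, dehydrate through graded ethanol, finishing with two changes of absolute, and clear overnight in ethyl cinnamate at room temperature, since it freezes in the fridge.
8. Mount in ethyl cinnamate with a solvent-resistant spacer of about 0.5 mm, or stacked coverslips, so the top sits flat.

On the confocal, follow one vessel into fat. If everything blurs with depth, clearing is incomplete, so repeat with fresh absolute ethanol. If the tissue looks sharp but staining stops, penetration is the problem, and the next batch needs dichloromethane delipidation, as in Adipo-Clear.

Take stacks at 2 to 3 µm steps and count Prox1-bright valves per millimetre of traceable vessel, so that fattier samples don't falsely appear to have fewer.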